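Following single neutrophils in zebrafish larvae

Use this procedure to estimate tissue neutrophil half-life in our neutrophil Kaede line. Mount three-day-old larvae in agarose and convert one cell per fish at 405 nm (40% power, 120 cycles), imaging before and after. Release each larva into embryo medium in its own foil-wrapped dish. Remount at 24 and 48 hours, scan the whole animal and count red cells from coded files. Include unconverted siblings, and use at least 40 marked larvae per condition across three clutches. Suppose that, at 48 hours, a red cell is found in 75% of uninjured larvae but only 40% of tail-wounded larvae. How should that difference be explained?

The obvious reading is that wounding speeds the loss of tissue neutrophils. Assuming exponential loss, 75% remaining at 48 hours gives a half-life of roughly five days, and 40% gives roughly a day and a half.

That reading would fail if marked cells in wounded fish were still present but missed, particularly because wounding makes neutrophils migrate. However, the whole animal is scanned, so a cell that moves is still counted, and the thin tail is an easy place to find one. Nearly half of the expected cells would have to be overlooked in the wounded group alone. Red Kaede is stable, mature neutrophils do not dilute it by dividing, and both groups share the same conversion and coded scoring. Chance is also unlikely, since with 40 larvae per group the gap is about three standard errors.

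The difference therefore reflects real loss. Marked neutrophils disappear about three times as fast after wounding, most plausibly through death and clearance during the inflammatory response.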